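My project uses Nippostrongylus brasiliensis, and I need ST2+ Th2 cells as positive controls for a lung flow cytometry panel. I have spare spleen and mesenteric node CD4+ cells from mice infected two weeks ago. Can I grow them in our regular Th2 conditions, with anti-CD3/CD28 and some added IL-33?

Regular polarization is likely to work against you, because anti-CD3/CD28 lowers the share and number of ST2+ cells grown from helminth-primed Th2 cells, even with IL-33. Instead, culture total CD4+ cells at 0.5 million/mL in complete RPMI on uncoated plastic for five days. Add only human IL-2 at 100 U/mL and mouse IL-33 at 25 ng/mL. The evidence comes solely from Heligmosomoides polygyrus, so verify it for your parasite by comparing GATA3+ST2+FOXP3− counts with those in IL-2-only and anti-CD3/CD28 wells.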